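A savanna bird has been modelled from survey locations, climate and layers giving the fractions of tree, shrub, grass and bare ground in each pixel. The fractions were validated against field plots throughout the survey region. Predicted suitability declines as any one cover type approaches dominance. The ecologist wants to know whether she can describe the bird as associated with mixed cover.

The usual approach reads each value as ground covered, which fails when values come from merging classified maps, because disagreement then lowers scores just as mixture does. Here, however, the layers are fractions validated in the field. Each value therefore estimates class area divided by pixel area. If the largest fraction is small, no class occupies much of the pixel, so several must really share it. No check for map disagreement is needed. She can read the curves normally and report an association with mixed cover at that pixel size.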